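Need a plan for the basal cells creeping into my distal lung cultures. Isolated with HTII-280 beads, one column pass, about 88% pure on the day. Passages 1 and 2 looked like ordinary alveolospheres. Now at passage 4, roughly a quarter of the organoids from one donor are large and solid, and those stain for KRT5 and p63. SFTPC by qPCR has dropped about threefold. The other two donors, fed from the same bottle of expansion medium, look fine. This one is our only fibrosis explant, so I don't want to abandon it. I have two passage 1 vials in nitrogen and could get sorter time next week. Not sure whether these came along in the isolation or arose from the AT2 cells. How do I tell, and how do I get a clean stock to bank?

Carryover is likeliest, since 88% purity leaves room for basal cells, which are abundant in fibrotic distal lung and can outgrow AT2 cells. Human AT2 cells can become basal, but the best evidence involves coculture with mesenchyme.

1. Thaw one passage 1 vial now, with 10 µM Y-27632, and keep the other frozen. Stain a little for KRT5 and p63. Basal cells this early favour carryover, though a negative result won't exclude rare ones.
2. Next week, sort live, single, EPCAM-positive, HTII-280-bright, NGFR-negative cells in purity mode with a 100 µm nozzle. Aim for over 98% on reanalysis, and sort passage 4 too as a backup.
3. Culture the NGFR-positive fraction separately. If it makes solid organoids while the AT2 fraction stays clean through three or four passages, carryover is the practical answer.
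4. If basal cells return, follow organoids grown from single sorted cells. SFTPC and KRT5 within one clonal organoid support conversion, although proof needs lineage tracing.
5. Bank one or two passages after sorting, then grow a test vial onward to confirm SFTPC and the absence of KRT5 and p63.

If sorting falls through, deplete with NGFR beads and follow with two HTII-280 column passes. Freeze some passage 4 culture now, since those basal cells could be useful disease material.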